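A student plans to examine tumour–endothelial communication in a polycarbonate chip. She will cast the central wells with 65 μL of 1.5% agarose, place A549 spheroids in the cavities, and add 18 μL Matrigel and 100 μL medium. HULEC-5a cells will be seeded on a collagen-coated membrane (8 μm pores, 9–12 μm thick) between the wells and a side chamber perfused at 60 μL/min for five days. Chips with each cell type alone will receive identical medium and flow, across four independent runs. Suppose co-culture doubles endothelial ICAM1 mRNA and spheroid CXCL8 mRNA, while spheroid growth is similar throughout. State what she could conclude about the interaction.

If I imagine her conclusion proving wrong despite clean monoculture controls, I look first for something that happens only when both cell types are present. Cross-contamination at harvest fits, because cells can cross 8 μm pores, and mixed RNA could mimic induction. But the spheroids sit in cavities of 1.5% agarose, which these cells cannot readily adhere to, degrade or invade. Enough cells would have to move in both directions to double a different transcript in each sample. With spheroids and membrane collected separately, I think that unlikely.

Next I wonder whether the membrane, endothelium and gels isolate the spheroids. That could hide a response, or the added endothelial layer could restrict nutrients and induce CXCL8 through stress. However, the membrane is thin, its pores are enormous relative to proteins, and the gels are mostly water. I roughly estimate that small molecules cross a couple of millimetres in an hour or two, and cytokines in several hours to a day. Transport would have to be far slower to prevent exchange over five days. Endothelial monolayers also pass small nutrients readily, the flow delivers about 86 mL daily, and similar spheroid growth argues against substantial starvation. Perfusion may dilute secreted signals, but that would tend to shrink the differences she sees.

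Neither route looks likely to overturn the result, so I would conclude that the two cell types influence each other in this chip, most plausibly through diffusible factors. Co-culture doubles endothelial ICAM1 and tumour CXCL8 transcripts, consistent with modest inflammatory activation on both sides, without a detectable growth effect over five days. She hasn't yet shown that the proteins rise, which cell signals first, or that CXCL8 causes the ICAM1 change. Protein measurements followed by conditioned-medium or blocking experiments would address those questions.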